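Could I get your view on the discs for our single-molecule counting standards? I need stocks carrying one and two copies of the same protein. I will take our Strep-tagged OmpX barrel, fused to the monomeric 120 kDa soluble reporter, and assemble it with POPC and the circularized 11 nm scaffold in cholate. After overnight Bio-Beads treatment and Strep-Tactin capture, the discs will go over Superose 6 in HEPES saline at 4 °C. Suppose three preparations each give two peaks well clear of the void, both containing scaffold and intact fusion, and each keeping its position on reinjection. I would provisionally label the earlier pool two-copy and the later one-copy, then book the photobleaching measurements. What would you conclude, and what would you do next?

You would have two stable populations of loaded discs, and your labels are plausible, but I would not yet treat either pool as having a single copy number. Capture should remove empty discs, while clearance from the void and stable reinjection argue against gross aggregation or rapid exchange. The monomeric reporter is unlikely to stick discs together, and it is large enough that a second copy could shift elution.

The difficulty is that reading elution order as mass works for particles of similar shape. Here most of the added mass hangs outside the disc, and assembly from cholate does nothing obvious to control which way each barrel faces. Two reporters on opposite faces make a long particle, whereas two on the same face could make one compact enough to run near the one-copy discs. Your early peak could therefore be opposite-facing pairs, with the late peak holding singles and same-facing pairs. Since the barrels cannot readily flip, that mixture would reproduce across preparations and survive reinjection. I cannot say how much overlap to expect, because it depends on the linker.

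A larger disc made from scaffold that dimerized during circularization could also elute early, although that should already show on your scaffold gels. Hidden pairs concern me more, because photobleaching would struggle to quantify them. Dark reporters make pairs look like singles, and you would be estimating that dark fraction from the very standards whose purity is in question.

Does any of this threaten the order of the labels, or only the purity of the pools? A second copy adds a 120 kDa reporter outside the membrane, while its small barrel displaces little lipid. Pairs should therefore be larger than singles in either orientation, and the earlier pool should be the one enriched in them. Purity is a question about individual particles, which your next measurement examines directly. Dark reporters would blur the exact proportions, but a substantial population of hidden pairs would still produce two-step traces in the late pool.

Keep the pools separate, label the earlier one provisionally two-copy and the later one-copy, and book the photobleaching as planned. Expect mostly single steps from the late pool and clear enrichment for double steps in the early one. Save an aliquot of each, so that if the counts leave dark reporters and mixed occupancy hard to separate, you can compare fusion-to-scaffold ratios on a gel before certifying the standards.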